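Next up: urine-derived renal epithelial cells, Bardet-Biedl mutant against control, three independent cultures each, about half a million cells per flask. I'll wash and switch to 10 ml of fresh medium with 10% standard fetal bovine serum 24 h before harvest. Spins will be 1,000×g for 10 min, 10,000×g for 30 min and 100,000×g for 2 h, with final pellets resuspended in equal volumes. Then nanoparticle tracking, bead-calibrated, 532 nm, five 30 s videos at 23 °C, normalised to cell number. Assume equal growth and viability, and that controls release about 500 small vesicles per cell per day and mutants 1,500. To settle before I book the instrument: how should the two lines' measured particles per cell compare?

Suppose the beads size correctly, the five videos agree and the three cultures replicate well, yet the lines appear identical. None of those checks establishes where the particles came from. Working backwards, the tracker counts anything that scatters enough light, the final spin collects serum vesicles along with some lipoproteins and protein aggregates, and the earlier spins leave most of these in suspension. The wash removes old medium, but the fresh medium puts 1 ml of undepleted serum into every flask.

The cells contribute 500,000 × 500, or 2.5 × 10^8 vesicles, in a control flask and 7.5 × 10^8 in a mutant flask. For the measured ratio to remain even twofold, the serum background would have to be no more than 2.5 × 10^8 particles at comparable recovery. As a rough, lot-dependent estimate, 1 ml of standard fetal bovine serum contributes around 10^10 pelletable, countable particles, possibly considerably more.

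At that level, the totals become 1.025 × 10^10 and 1.075 × 10^10, or about 20,500 and 21,500 particles per cell before recovery losses. That 5% difference is smaller than ordinary pelleting and tracking variation. Even a tenfold lower background would give a ratio of only 1.4. Normalising to equal cell numbers cannot remove it, and subtracting a medium blank would leave a small difference between large, noisy numbers.

The two lines should therefore read nearly the same, both greatly inflated, despite the true threefold difference. Before booking, change the collection to serum-free medium if the cells tolerate it for 24 h, or to thoroughly vesicle-depleted serum, and process cell-free medium identically, since depleted serum and supplements still contain particles. Use more cells per millilitre, pool flasks and resuspend in a small volume so that the cell-derived signal clearly exceeds that blank and falls within the instrument's range.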